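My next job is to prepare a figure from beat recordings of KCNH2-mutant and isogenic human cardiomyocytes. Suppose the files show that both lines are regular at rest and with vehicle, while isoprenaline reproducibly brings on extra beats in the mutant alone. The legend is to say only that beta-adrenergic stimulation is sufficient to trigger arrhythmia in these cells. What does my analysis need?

A hasty verdict of "inconclusive without neurons" would misjudge these data. I would worry if we were excluding sympathetic triggering because isoprenaline did nothing, since it misses irregularity that nicotine under atropine provokes in innervated mutant muscle. Here the response is positive, and our claim extends only to beta-adrenergic sufficiency.

I will compare interbeat-interval standard deviations with baseline, vehicle and the isogenic line, and show the extra beats so that nobody mistakes acceleration for arrhythmia. I need no further challenge, and I will keep the legend as proposed.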